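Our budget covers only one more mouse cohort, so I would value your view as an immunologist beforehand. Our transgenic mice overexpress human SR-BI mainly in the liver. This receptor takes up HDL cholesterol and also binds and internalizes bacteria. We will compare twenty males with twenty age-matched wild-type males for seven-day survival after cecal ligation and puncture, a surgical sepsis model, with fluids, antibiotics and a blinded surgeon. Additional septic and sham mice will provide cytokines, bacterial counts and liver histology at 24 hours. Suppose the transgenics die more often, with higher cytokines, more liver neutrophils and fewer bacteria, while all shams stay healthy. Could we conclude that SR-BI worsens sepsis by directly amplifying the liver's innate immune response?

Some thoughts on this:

Fewer bacteria alongside more inflammation would suggest that the host response is doing the killing, but I need to ask what else hepatic SR-BI changes. Mice carry roughly three quarters of their plasma cholesterol in HDL, and strong liver overexpression can remove 90% or more of it. A normal 60 mg/dL could become 6, although I don't know the figure for this line.

That matters because mouse adrenals rely heavily on HDL cholesterol to make corticosterone. Sepsis raises demand perhaps five- to tenfold for many hours, just when supply could be a tenth of normal. Inadequate corticosterone would release the brake on cytokines and neutrophil recruitment, potentially improving bacterial killing while worsening shock. HDL also neutralizes endotoxin, so its loss pushes the same way. The entire predicted pattern could therefore arise without SR-BI directly amplifying liver signaling. Healthy shams would not exclude this, since adrenal reserves sufficient for a brief laparotomy may fail during sustained sepsis.

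Could chance mislead instead? With twenty per group, the standard error of a mortality difference is about 15 percentage points. That limits sensitivity, but 80% versus 35% would be persuasive. Surgical variation should mostly add noise because the surgeon is blinded, and both groups receive fluids and antibiotics. Neither concern rivals a possible tenfold loss of HDL.

I am confident that these results would not establish direct amplification, though adrenal insufficiency remains a plausible risk rather than a certainty. I would use the last cohort with two additions. Measure HDL and corticosterone in the septic and sham sampling groups, including an early bleed at around four hours, and allocate some septic mice of both genotypes to stress-dose corticosterone replacement, using the 24-hour readouts. If the inflammatory gap closes, an indirect hormonal explanation gains weight. If it persists at comparable hormone levels, a direct hepatic effect becomes more credible, with reduced endotoxin neutralization still an alternative.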